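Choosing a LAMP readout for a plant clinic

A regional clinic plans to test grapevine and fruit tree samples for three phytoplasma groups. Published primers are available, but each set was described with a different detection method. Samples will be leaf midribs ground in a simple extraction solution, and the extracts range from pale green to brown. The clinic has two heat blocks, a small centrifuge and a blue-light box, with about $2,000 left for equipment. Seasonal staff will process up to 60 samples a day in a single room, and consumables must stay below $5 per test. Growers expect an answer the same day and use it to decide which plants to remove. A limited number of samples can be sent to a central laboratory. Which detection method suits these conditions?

I would use closed-tube LAMP with hydroxynaphthol blue (HNB), added before incubation. It costs pennies, works with the existing heat blocks and tolerates variation in extract pH better than phenol red, which acidic sap or alkaline extraction solution can upset. Keeping tubes shut is essential in a single room, so avoid gels, ordinary lateral flow strips and opening tubes to add SYBR Green.

Start with 120 µM HNB, 8 mM magnesium and 1.4 mM of each dNTP in a buffered 25 µL reaction, at the published temperature, usually 63 to 65 °C, for 45 to 60 minutes. Primers generally transfer between readouts, but check each set. Add 2 µL of extract diluted 1:10 to 1:50 to reduce colour and inhibitors, keep EDTA low because it shifts the dye, and overlay with mineral oil.

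Run a plant control such as COX for every sample, with positive and negative controls per batch. Four reactions per sample could exceed $5, so buy enzyme in bulk, validate half volumes and test only the groups relevant to each host. Spend the equipment money on dedicated pipettes, a setup enclosure and 0.2 mL block inserts, and grind at the opposite end of the room.

HNB's weakness is its subtle change from violet to sky blue. Have staff read a blinded panel, including brown extracts and weak positives. If they disagree, switch to calcein with manganese on the blue-light box, accepting some loss of sensitivity. Real-time fluorescence is more objective, but only fits this budget and workload if you find a dependable used 96-well instrument.

Before the season, compare about 50 positive and negative samples with the central laboratory. Pool midribs from several symptomatic shoots per plant, because phytoplasmas are patchy, and report negatives as "not detected". Save later referrals for ambiguous results, first findings at a site and costly removals.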